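An analyst releasing lipid A from bacterial lipopolysaccharide would naturally expect one mild acid treatment to serve a whole species. Some strains resist it, however, possibly because their core sugars differ. The little that is released still gives a clean mass spectrum. Close kinship does not guarantee equal requirements, and a tidy result can conceal what a preparation has missed.

Consider a worked case from structural biology.

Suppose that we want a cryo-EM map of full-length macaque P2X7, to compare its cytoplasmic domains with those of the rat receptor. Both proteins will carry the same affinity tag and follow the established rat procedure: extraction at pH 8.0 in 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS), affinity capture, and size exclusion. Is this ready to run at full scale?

Again, a treatment proven on one subject is being extended to a relative, whose different needs could be mistaken for a different nature. The macaque receptor corresponds to the new strain, extraction to hydrolysis, and a sharp extracellular map to the reassuring spectrum. If sterol supply is inadequate, we might report a disordered cytoplasmic region as a species difference.

There is a specific reason for suspicion. Human P2X7 needs about 17 mM CHS, and at the rodent concentration its cytoplasmic density weakens or vanishes while the rest looks normal. The mechanism is uncertain, and whether the macaque protein behaves similarly is untested.

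A pilot should therefore come first. Divide one batch of macaque membranes and extract in 40 mM DDM with either 8 or 17 mM CHS. The latter takes 1.02 g DDM and 517 mg CHS Tris salt per 50 mL. Purify both identically. A gel, which suffices for checking hydrolysis, can here only confirm that the chain is intact, so collect a small dataset from each and classify it in 3D. Adopt 17 mM if it increases the fraction of particles with complete cytoplasmic density.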